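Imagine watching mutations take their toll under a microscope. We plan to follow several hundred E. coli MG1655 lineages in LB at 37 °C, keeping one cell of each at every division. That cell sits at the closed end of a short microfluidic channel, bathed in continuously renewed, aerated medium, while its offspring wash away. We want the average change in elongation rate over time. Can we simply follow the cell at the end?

You might hesitate at always keeping the cell in one position, so recall where position causes trouble. When E. coli lines are passaged through colonies on agar, repeatedly picking the center gives slower growth and better heat and ethanol survival than picking the edge, even with a single-cell bottleneck at every transfer. Colonies contain nutrient and oxygen gradients. Their different regions might favor different variants, or the starved interior might acquire more or different mutations.

Now look at where our cells live. Fresh medium keeps arriving, and the offspring leave before they can pile up. Both explanations require a colony with an interior and an edge, and this device never grows one. There is no starved center, and nobody draws a successor from one region of a large population. The retained cell simply continues its lineage.

So we proceed in the ordinary way. Track the end cell in each channel, fit the logarithm of its length against time for each cell cycle, and plot the average of those slopes over the run.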